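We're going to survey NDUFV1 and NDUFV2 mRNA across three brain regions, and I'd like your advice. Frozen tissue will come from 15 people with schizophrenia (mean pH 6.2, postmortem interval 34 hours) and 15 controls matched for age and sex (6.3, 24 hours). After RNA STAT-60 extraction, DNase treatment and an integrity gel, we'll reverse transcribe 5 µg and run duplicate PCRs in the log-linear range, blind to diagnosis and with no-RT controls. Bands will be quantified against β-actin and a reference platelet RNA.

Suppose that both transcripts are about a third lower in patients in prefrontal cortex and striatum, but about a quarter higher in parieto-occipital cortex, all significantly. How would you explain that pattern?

I'm looking at each transcript relative to β-actin, so either side of that ratio could move. The platelet reference aligns runs but cannot correct tissue quality.

Could the patients' longer postmortem delay and lower pH explain it? With no disease effect, I'd expect these to push the ratio broadly the same way throughout a brain, though by varying amounts. Here they would have to lower it by a third in two regions and raise it by a quarter in another. A gap of 0.1 pH unit and ten hours, with intact RNA, is unlikely to do that, although it could shift the effect sizes.

Could β-actin be responsible? It would have to be about 50% higher in patients in two regions and 20% lower in the third. That seems less likely, and a second reference transcript would check it.

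I'd therefore read this as a region-specific difference in expression of these complex I subunits associated with schizophrenia, reduced in prefrontal cortex and striatum and increased posteriorly. Their parallel movement fits shared regulation, perhaps tracking local neuronal activity and energy demand. I'd include pH and delay as covariates, and leave open whether illness, medication or cell composition drives the pattern, and whether enzyme activity follows it.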